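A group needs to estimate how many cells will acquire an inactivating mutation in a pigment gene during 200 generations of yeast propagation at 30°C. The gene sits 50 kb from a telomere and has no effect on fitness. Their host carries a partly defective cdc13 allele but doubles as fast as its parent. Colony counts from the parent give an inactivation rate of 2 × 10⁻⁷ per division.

Borrowing the parental rate could understate the answer fourfold. Suppose resection leaves the gene single-stranded in a fraction p of surviving divisions, multiplying its mutability by h. Averaging over divisions gives a relative rate of (1 − p) + ph. With p = 0.01 and h = 300, for illustration, growth barely changes while mutation quadruples.

Expect roughly that increase at 50 kb, since rare tracts pass 70 kb, fading by 90 kb. The inactive fraction becomes 4 × 200 × 2 × 10⁻⁷ = 1.6 × 10⁻⁴. This multiplier rests on one allele and arm, so check it with CAN1 at your site in both hosts.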